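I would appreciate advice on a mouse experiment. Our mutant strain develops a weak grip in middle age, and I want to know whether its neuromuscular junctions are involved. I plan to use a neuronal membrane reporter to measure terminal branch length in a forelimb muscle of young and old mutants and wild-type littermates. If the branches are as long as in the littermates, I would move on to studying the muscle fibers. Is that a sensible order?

Run a small pilot that scores synaptic markers together with length before you rule out the junctions. A membrane label shows where the nerve lies, even if its synaptic proteins are gone. On the flight muscles of female Drosophila from several flight-impaired mutant lines, nerve length persists or grows with age while the fraction of terminal swellings bearing synaptic markers falls. That finding may not carry over to mice, but a similar separation would send you away from affected junctions.

Stain all four groups for a presynaptic vesicle protein, such as synapsin, and label postsynaptic acetylcholine receptors. Keep imaging settings identical. With genotype and age concealed, select terminals using only the membrane reporter, so that unstained ones are counted. For each mouse and marker, calculate 100 × positive terminals / all terminals. Compare the mutants' change with age against the littermates', and measure grip in the same animals.

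If markers and length both fall beyond controls, length is usable. If neither changes, turn to muscle and physiology. If markers fall beyond controls while length holds, keep studying the junctions with markers as your main readout.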